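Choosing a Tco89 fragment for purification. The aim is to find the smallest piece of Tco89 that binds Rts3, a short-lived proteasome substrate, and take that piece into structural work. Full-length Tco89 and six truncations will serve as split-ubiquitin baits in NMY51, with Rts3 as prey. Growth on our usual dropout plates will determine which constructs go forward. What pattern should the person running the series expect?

A quick pass could discard fragments that bind, because even full-length Tco89 gives no signal with Rts3 on ordinary plates. Expect it to give one with the mixture below, probably through stabilization of Rts3.

1. Add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to selective and growth-control SD agar. Copy all three, since the gain belongs to the whole mixture.
2. Pour plain plates and plates with only DMSO and SDS. These reveal any signal due to the additives.
3. Spot every bait with Rts3 and with a negative control prey on each medium. Growth of that control under selection indicates background.
4. Score after three days at 30°C. Check full-length Tco89 first, since it is the reference for the series.
5. Immunoblot both fusions. More Rts3, with specific growth only on the full mixture, supports masking by degradation. If Rts3 does not rise, a blank spot is uninformative and growth suggests another drug effect.
6. Take forward the smallest fragment that gives a specific signal with these controls.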